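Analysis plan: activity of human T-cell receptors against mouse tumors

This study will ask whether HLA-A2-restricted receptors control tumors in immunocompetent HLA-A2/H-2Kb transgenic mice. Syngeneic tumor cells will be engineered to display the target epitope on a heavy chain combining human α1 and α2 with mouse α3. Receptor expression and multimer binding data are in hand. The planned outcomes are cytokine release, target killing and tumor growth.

**Target design.** No receptor will be scored as inactive until the targets have stimulated a proven TCR. A chimeric single-chain trimer made with mouse β2m and either Y84A or the Y84C disulfide trap can elicit no response at all, which would make effective receptors look useless.

Our construct will therefore contain, from the N-terminus, the human β2m leader, the epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimeric heavy chain. That chain will retain Y84 and carry H74L, in mature numbering. An otherwise identical irrelevant-epitope construct will be the comparator.

**Order of analysis.**

1. T-cell function will be established on peptide-pulsed cells bearing the untethered heavy chain, with IFN-γ pretreatment if HLA is low.
2. Surface expression will be measured by human β2m staining, which alone will not qualify a line.
3. Pilot killing and cytokine responses will be compared between the two trimers. Undiluted supernatant will be included so that dilution cannot conceal a weak signal.
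4. If only pulsed targets are recognized, β2m species and groove substitutions will be varied separately, with selection based on specific T-cell response.
5. A nearly nonbinding TCR will be assessed on every tumor line. Its activation will be taken as a warning that abundant antigen is flattering poor receptors.
6. Engineered and parental tumor growth will be compared in untreated transgenic mice before efficacy is analyzed. Human β2m need not provoke rejection, but each line must be checked.

**Limits of inference.** Support for this design is narrow, especially in vivo, so each epitope will be validated afresh. Success will not be attributed to any single feature, because H74L may be unnecessary and position 84 variants might function with human β2m. No conclusion will be drawn about natural antigen processing.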